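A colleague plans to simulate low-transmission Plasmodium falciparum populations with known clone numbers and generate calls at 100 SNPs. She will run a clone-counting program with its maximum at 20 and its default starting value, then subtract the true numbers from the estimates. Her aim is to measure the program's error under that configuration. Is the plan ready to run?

Yes, it is. With maxCOI 20 and a start of 15, THE REAL McCOIL's categorical method does give some simulated low-transmission, single-clone samples estimates in the teens despite no heterozygous calls. Someone trying to learn a low-transmission population's clone numbers should therefore begin with a locally realistic cap. Your colleague already knows the numbers and is measuring error at 20, so any overestimates are part of her result. Lowering the cap would answer a different question. She should keep it at 20 and score every sample as planned.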